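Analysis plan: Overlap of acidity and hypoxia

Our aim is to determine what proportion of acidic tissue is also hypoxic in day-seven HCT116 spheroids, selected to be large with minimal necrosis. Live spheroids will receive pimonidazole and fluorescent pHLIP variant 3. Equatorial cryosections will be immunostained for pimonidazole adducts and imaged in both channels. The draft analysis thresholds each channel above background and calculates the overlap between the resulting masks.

The acidity mask must exclude nonspecific labeling before overlap is calculated. In these spheroids, pHLIP produces a moderately labeled outer 50 µm, a weaker band at 50-100 µm, and a much brighter core. A background threshold would admit the nonspecific rim, which could then be misreported as acidic but oxygenated tissue.

We will therefore add a parallel group given K-pHLIP, a non-inserting peptide that produces a comparable rim and no core labeling. Each peptide will be applied at 2 µM for 24 hours to separate spheroids from the same batch. Both groups will be washed twice in PBS, fixed in 4% paraformaldehyde, embedded in OCT, and sectioned at 5 µm. Immunostaining, gain and exposure will be held constant.

Intensity will be plotted against depth for both peptides. The acidity mask will retain pHLIP-positive pixels only at depths that the control leaves unlabeled, and the hypoxia mask will be drawn independently. For each spheroid, we will report the area shared by the two masks divided by the area of this corrected acidity mask.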